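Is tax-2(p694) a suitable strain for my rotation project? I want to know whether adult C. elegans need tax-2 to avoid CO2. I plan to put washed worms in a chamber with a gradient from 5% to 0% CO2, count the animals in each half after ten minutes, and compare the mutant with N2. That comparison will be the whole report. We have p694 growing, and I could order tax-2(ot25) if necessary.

Yes, use p694. The choice of allele matters when you image AFD and ask which parts of its CO2 response need tax-2. There, the late calcium rise grows in p694 but disappears from recordings of the null, ot25, so you would want both alleles and a control for the null's dim sensor. Your question is only whether avoidance in a gradient needs the gene. Both alleles almost abolish that behavior, so either gives the same answer.

Run the assay in the ordinary way:

1. Grow N2 and p694 side by side at the same temperature, and use well-fed young adults. Feeding state affects CO2 avoidance, so keep it consistent.
2. Supply 5% CO2 at one end of the chamber and 0% at the other, with 21% O2 in both mixtures and nitrogen as the balance. Match the flow rates, so that the worms are choosing on CO2 alone.
3. Wash both strains identically, place similar numbers in the center of their assay plates, and let excess liquid dry before starting.
4. After ten minutes, count the worms in each half, preferably without knowing the genotype.
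5. Calculate the index as (number in the high-CO2 half − number in the low-CO2 half)/(total in both halves). Negative values mean avoidance, and zero means no preference.
6. Include runs with CO2-free gas at both ends to check for side bias and to confirm that both strains disperse. Swap the gradient's direction between test runs.
7. Repeat over several days with both strains each day. Compare the indices using each plate as one replicate.

Expect a clearly negative index for N2 and one near zero for p694. With that result, conclude that CO2 avoidance in your gradient needs tax-2. Go ahead with the strain you have.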